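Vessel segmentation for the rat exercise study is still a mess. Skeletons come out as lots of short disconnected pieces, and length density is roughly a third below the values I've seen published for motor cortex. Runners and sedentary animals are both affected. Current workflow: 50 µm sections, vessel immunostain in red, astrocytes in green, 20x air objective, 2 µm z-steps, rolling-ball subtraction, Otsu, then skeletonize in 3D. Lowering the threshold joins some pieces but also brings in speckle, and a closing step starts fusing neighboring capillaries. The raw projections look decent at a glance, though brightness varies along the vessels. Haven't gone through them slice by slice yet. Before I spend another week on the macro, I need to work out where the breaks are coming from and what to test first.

My best bet is uneven staining, especially poor antibody penetration into the middle of the section, which Otsu then turns into gaps. Projections hide this because the bright surfaces cover for a dim core. Before touching the macro, reslice three or four raw stacks into XZ, plot vessel brightness against depth, and overlay the mask and the green channel at about 20 breaks.

If both surfaces are bright and the middle is dim, it's penetration. Stain spare sections free-floating with 0.3% Triton, giving the primary 48 to 72 hours at 4 °C and the secondary overnight. If vessels are patchy at every depth, try antigen retrieval or another marker, such as podocalyxin or RECA-1.

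If your red stain is collagen IV, check whether astrocyte sleeves continue across the breaks. In perfusion-fixed adult rat brain, heavily GFAP-wrapped segments can stain weakly or not at all, even after pepsin, possibly because antibody access is restricted. Confirm with an endothelial co-stain, and segment on that if it's continuous, since no threshold will recover those stretches.

If signal fades steadily away from the coverslip, suspect scattering and the air objective's refractive index mismatch. Imaging a section from the other side will confirm it. Use an immersion objective matched to your mountant, with steps of about 1 µm.

If vessels are visible across the breaks in the raw red slices, the processing is at fault. Check that the rolling-ball radius comfortably exceeds your largest vessel's radius, then try Fiji's Tubeness filter with sigma around 2 µm, followed by hysteresis thresholding. That keeps dim stretches connected to bright ones while rejecting isolated speckle, so you can drop the closing step. Fill hollow lumens before skeletonizing. A pixel classifier in ilastik or Labkit is the next option, but it can't recover absent signal.

Check the voxel calibration and denominator too, since empty slices dilute density and an air objective makes depth read short. Shrinkage and method also shift published values, so validate against a few hand-traced subvolumes from each group, with animals coded. Pieces ending at the cut surfaces are normal.

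If you can't restain, analyze a consistently well-labeled slab at the same depth in every animal, and report length density only, because branch counts suffer much more from gaps. If the stain is collagen IV, call it collagen-positive length density.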